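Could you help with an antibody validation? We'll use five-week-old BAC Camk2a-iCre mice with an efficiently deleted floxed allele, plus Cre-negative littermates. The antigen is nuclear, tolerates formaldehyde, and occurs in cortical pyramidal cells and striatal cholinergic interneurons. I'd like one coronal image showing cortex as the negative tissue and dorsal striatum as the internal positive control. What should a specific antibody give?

Your positive control rests on certain cells never having made Cre. That is a much stronger claim than saying that a driver is best known for other cells. One spell of expression removes a gene permanently, and a sparse population can be affected without anyone noticing.

In your image, all the expected striatal signal comes from such a population. If it loses the gene, a good antibody will leave both regions nearly blank. You could end up rejecting it in favor of one that cross-reacts with something else in those cells.

In fact, this line recombines in around 80% of striatal cholinergic interneurons as well as in projection neurons. A specific antibody should therefore show some 80–90% fewer striatal nuclei, with the interneurons still in place.

Make the Cre-negative littermate your positive control, and process matched sections on the same slide. Co-stain both for choline acetyltransferase (ChAT), and count antigen-positive and ChAT-positive cells separately per square millimeter. The first count should collapse while the second holds. Also stain a Cre reporter cross for ChAT, to estimate how much loss to expect in your own colony.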